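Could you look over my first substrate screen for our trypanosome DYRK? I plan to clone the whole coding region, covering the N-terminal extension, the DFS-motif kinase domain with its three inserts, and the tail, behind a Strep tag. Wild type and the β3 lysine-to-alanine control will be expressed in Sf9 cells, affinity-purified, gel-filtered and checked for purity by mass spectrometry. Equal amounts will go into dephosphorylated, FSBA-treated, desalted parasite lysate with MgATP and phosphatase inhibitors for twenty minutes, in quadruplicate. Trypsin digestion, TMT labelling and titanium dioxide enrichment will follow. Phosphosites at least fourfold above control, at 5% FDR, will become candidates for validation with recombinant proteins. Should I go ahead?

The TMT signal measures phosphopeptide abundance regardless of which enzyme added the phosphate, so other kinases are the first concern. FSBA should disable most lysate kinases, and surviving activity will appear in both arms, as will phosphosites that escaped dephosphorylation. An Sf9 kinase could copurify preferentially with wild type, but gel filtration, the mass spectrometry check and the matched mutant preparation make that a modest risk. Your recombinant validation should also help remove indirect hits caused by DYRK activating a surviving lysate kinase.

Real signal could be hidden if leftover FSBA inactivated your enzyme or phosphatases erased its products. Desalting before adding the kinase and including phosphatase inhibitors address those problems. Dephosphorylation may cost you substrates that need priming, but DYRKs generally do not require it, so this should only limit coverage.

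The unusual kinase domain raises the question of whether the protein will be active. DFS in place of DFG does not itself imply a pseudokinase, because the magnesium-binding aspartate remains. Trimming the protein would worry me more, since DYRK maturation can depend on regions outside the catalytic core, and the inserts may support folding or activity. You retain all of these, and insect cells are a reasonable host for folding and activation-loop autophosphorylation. The comparison also rests on the opposite assumption, that the mutant is inactive. How much would it matter if that were wrong? Under linear conditions, a site's ratio can be no greater than the ratio of the two enzymes' activities. A control with more than a quarter of wild-type activity would therefore make true substrates fail your cutoff, even before TMT compression, and you might wrongly blame the lysate or the wild-type preparation.

For a conventional kinase that would be unlikely, and the DFS motif and inserts do not themselves predict otherwise. It took an experimental measurement to show that a divergent DYRK can tolerate the β3 lysine-to-alanine change and retain around half its activity. It is unclear how widespread this is, but it would limit your contrast to about twofold, so it needs ruling out.

Do not start the screen yet. Clone a catalytic-aspartate mutant and an activation-loop tyrosine-to-phenylalanine mutant along with your two constructs. Measure all four at equal enzyme amounts on a generic substrate that wild type phosphorylates, within the linear range and beside a mock purification. Then run the screen with a soluble, well-behaved mutant whose activity is close to the mock.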